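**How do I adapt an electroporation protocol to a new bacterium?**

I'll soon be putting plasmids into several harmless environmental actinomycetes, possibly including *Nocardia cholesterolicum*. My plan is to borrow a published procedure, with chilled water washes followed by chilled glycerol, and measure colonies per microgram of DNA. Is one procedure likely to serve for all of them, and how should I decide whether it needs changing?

Don't assume that colder is always better, even in a published method. For *N. cholesterolicum*, begin with water and glycerol at room temperature, ice the final suspension and use it right away. Fresh cells of strain NRRL 5767 give many more transformants like this than after cold preparation. People notice less clumping too, but its role is unproven, as is how much of the gain comes from temperature alone.

That result can't be assumed for your other strains. If cold washing gives you enough transformants, keep it, clumps and all. If only one construct fails while a control plasmid of similar size works well, investigate that construct and its DNA quality.

For a strain that transforms poorly across the board, wash equal halves of one culture cold and at room temperature. Equalize final volumes, since aggregates make OD unreliable. Hold final chilling, DNA, pulse and recovery constant, and run no-DNA controls. Count the colonies, check several by PCR and repeat on separate cultures. Adopt the warmer washes only where they repeatedly deliver more real transformants.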